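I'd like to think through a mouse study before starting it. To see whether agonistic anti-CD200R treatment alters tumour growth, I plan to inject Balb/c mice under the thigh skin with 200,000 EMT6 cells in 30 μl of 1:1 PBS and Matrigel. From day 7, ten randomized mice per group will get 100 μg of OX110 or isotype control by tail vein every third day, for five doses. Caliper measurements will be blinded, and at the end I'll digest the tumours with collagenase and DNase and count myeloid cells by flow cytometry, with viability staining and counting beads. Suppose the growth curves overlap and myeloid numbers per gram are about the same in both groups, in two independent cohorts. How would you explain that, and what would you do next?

Let's trace the path from injection to tumour growth and see where an effect could be lost. First, does the antibody get in? We are giving roughly 5 mg/kg five times, starting when the tumours are small. That puts peak plasma levels at several hundred nanomolar, so even a few percent in the interstitial fluid should engage much of the receptor. Tumour vessels are leaky, many myeloid cells sit near them, and incoming monocytes meet the antibody in blood. Poorly perfused pockets may be missed, but hiding a substantial effect would take near-total exclusion, which is unlikely.

Next, OX110 is a rat antibody, so the mice may raise antibodies that shorten its persistence. That could weaken the last doses, but we would still have roughly a week or more of good exposure during active growth, when a strong effect should begin to separate the curves.

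Then we come to the biology. CD200R is an inhibitory receptor, and these myeloid cells already receive many suppressive signals, possibly including endogenous CD200. Extra stimulation may add little. It could also change what the cells do without changing their numbers, although any such change was evidently too small to alter growth.

With two concordant cohorts, we would read this as a real negative: this OX110 regimen does not appreciably change the growth or myeloid density of established EMT6 tumours. That leaves open whether endogenous CD200R signalling matters. We would report the result with the effect sizes it excludes, and would not escalate doses or switch to intratumoral injection. If we want to pursue the mechanism, we can check receptor occupancy, MHC II and stimulated TNF production in tumour myeloid cells, alongside an in vitro check of the batch's agonist activity. The more informative next animal experiment is CD200R blockade or deletion, which asks whether the pathway is already doing all it can.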